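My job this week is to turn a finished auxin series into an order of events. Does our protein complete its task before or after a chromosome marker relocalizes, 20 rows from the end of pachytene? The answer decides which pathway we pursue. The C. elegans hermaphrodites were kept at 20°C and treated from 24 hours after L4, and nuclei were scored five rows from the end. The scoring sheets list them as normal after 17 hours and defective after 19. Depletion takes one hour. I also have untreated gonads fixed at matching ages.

Most people would subtract the lag and count back one row for each remaining hour. That puts the end of the requirement between rows 21 and 23, before the marker moves. But nuclei travel more slowly in later pachytene, so this count carries them too far back. I need the local speeds.

First, I set row zero where pachytene narrows to two nuclei per row. Late pachytene extends back to row 12, at about 0.57 rows per hour. Mid-pachytene extends from there to row 20, at 0.79. Earlier nuclei move at about 1.2.

Second, I subtract the depletion hour, leaving 16 and 18 hours without protein.

Third, I work backward from row 5. The seven rows to row 12 use 7 ÷ 0.57, or 12.3 hours. The remaining 3.7 and 5.7 hours, multiplied by 0.79, add about 3 and 4.5 rows. Nuclei therefore tolerated losing the protein near row 15, but still needed it near row 16.5. That is after the marker moves, which reverses the order.

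Fourth, I count pachytene rows in the untreated gonads at both the onset and dissection ages, since the region grows substantially in a day. I will report the fraction completed, 1 − (rows from the end ÷ pachytene length), using both lengths, and confirm the marker's position at both ages.

Fifth, I check the speeds, because my margin is only a few rows and they derive from small samples without auxin. In our background carrying Dendra2-H2B, I will convert about three rows with 405 nm light, recover the worms on auxin, and image ten hours later. Displacement of the band's center divided by time gives the rate. I need at least five gonads per region, with biological replicates. This also covers the possibility that depletion changes the movement itself.

Until then, my provisional answer is that the protein is still required after the marker relocalizes.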